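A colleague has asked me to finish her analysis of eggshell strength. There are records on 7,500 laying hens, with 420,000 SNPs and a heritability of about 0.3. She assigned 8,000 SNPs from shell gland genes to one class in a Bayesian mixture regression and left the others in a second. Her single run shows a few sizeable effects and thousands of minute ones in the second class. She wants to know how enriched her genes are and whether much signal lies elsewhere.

Those minute effects can't answer her question by themselves. BayesRC struggles to locate weak effects, and 412,000 background SNPs provide plenty of linked stand-ins. With a few thousand causal variants, even a complete annotation might shed a few hundred effects or a few thousand. I have to find out how these hens' genotypes behave.

First, I'll run several independent chains and tabulate mean counts by class and component. Agreement will reassure me about convergence only.

Second, I'll calculate enrichment as (non-zero count inside / 8,000) divided by (non-zero count outside / 412,000). Any leakage outward makes this conservative.

Third comes the work that decides the interpretation. I'll simulate shell strength for all 7,500 hens at heritability 0.3, keeping her classes and placing every causal variant among the shell gland SNPs. Further scenarios will put 10%, 30%, 50% and 70% outside. After refitting replicates, I'll list every scenario that reproduces the real table. If the first does, the counts cannot establish outside signal, nor can they prove her genes capture everything. My simulated causes will be genotyped and follow my chosen effect distribution, so I'll note those assumptions.

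Fourth, I'll approximate variance shares by weighting small, medium and large counts by 0.0001, 0.001 and 0.01, summing within each class and dividing by the combined sum. I'll discount outside variance or small effects only if the simulations leak substantially, since otherwise I could be discarding real biology.

Fifth, I'll examine the sizeable outside effects, adding inclusion probabilities over 50 kb windows. Strong windows in weak linkage disequilibrium with her SNPs would be better evidence of overlooked loci.

Finally, I'll compare prediction accuracy in held-out hens with and without classes. A truly enriched annotation may still bring no gain, so she needs that answer separately.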